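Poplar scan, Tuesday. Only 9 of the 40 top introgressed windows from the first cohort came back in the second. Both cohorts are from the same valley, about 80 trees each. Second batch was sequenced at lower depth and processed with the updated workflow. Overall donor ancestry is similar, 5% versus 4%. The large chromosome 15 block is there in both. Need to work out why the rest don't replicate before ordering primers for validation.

My best bet is that much of this is ordinary churn at the top of a noisy ranking, made worse by lower depth. With 80 trees and 5% donor ancestry, a typical window has only about eight donor copies, and the first cohort's winners were partly lucky. Chromosome 15 shows that a big signal survives, but says little about small ones.

The quickest check is to see where the missing 31 fall in cohort two. If they're still well above background, the cutoff is the main problem. For a benchmark, I'll repeatedly draw two sets of 80 from cohort one with replacement and count the top 40 overlap, bearing in mind that this will be somewhat optimistic. If nine is typical, there's little left to explain. I should merge adjacent windows into loci first, so one block doesn't count several times.

Next is the workflow change. I'll compare assembly, window boundaries, reference panels, masks and HMM settings, then run cohort one through the new workflow. These are the same trees and reads, so any peaks that vanish are down to processing, and I can revert changes one at a time to find out why. If the introgression is old, narrow peaks may depend on the caller or posterior threshold because short tracts are hard to detect, so I'll also see whether the two workflows agree better over wider windows and favour peaks that survive both.

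Then I'll downsample cohort one to the second batch's depth and rerun it. Losing short tracts while keeping long ones would fit both chromosome 15 and the drop from 5% to 4%. If that's the cause, I'll use read counts or genotype likelihoods and wider windows, or top up the sequencing.

If neither rerun explains it, I'll check kinship and a PCA, since a few clones or siblings could inflate peaks in one cohort. Windows with excess depth or heterozygosity get checked for collapsed paralogues too.

Primers wait until both cohorts have been through one workflow. Then I'll rank on the pooled data and choose loci elevated in both, with chromosome 15 as the positive control. If time runs short, I'll start with whichever of the nine pass the mapping checks.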